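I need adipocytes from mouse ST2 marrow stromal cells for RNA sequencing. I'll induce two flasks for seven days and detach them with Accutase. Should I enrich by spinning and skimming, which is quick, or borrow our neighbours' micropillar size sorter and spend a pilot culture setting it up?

Skimming assumes you already know which fraction holds the target. When that knowledge comes from different material, the target can leave with the waste. Chemists risk this with fluorinated pollutants, which stay on standard cartridges during a solvent wash but come off certain magnetic particles in plain acetone, probably because the binding differs.

Your borrowed expectation comes from fat tissue. If ST2 adipocytes sink, you would sequence a small, unrepresentative remainder.

Cultured adipocytes go either way, and the reason is unknown: C3H10T1/2 adipocytes can float, whereas day-six OP9 stromal cultures pellet at all stages. I'd therefore spend the pilot. Spin gently and compare surface, supernatant and pellet with an unspun aliquot, especially for cells above 30 µm. If most adipocytes float, simply collect and wash them. Otherwise use the sorter, calibrated on your own cells.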